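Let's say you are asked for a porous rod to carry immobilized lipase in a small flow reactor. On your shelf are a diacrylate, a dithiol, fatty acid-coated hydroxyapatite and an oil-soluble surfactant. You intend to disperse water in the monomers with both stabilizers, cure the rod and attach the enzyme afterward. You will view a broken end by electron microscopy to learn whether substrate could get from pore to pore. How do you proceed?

Most of you would put both stabilizers in the monomer and start adding water. The evidence, which is preliminary, says you would get no stable emulsion. It also says that surfactant added after all the water leaves closed pores. What works is adding it just before the last portion. Perhaps the wait lets particles anchor first, but that hasn't been established.

Here is a working recipe. Take neopentyl glycol diacrylate and 1,4-butanedithiol at 90 and 10 mol%. Make two lots, giving one 1 wt% benzoyl peroxide and the other 1 wt% trimethylaniline. Into each, disperse 8.5 wt% sieved hydroxyapatite, with a mean size of 53 nm and 17–38 µmol/m² of myristic acid.

Each lot needs enough 1% w/v calcium chloride solution to make up 68.5% of the volume, in three portions. Shake in the first, then the second, using 25-second bursts. Do use a shaker, because in limited experience centrifugal mixing disperses these particles without forming a particle-only emulsion.

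Now comes the step to remember. Add 2.5 wt% polyglycerol polyricinoleate, cut with an equal mass of the thiol, and only then shake in the third portion. Pass both emulsions together through a static mixer, and leave them overnight at 37 °C.

You should expect modest interconnection. Going down to 5% particles gives a more open foam, and going up to 12% closes it despite your careful timing.

Different labs get different results, and the timing isn't established for other surfactants. So make three small rods, with surfactant first, before the last portion, and last, at the same dose, dilution and mixing. Watch for separation, then look for windows, because stable does not mean open. For a reactor, check flow as well.

If everything separates, go back to your coating and mixer. If the stable ones all cure closed, try fewer particles or more surfactant. Otherwise, commit your enzyme to the simplest preparation that stays stable and cures open.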